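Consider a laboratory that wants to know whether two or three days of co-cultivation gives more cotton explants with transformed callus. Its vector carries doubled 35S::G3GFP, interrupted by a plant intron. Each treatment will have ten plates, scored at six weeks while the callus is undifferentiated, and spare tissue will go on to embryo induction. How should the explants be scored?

Glowing Agrobacterium might seem a source of false positives, but bacteria cannot splice out the intron. A subtler issue is that the tissue will change state while carrying a visual marker, and markers that shine early can weaken with differentiation. G3GFP does so in cotton, for no known reason, becoming pale in embryos where sfGFP and Clover remain bright under the same promoter.

To distort a count, however, the fading must come before it. These scores are complete at the callus stage, when G3GFP is strong. Embryos from the spare tissue may well be pale without altering a single entry.

Ordinary fluorescence scoring is therefore right. Examine the explants at fixed settings against empty-vector callus, record the fraction with green callus on each plate, and compare the treatments.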